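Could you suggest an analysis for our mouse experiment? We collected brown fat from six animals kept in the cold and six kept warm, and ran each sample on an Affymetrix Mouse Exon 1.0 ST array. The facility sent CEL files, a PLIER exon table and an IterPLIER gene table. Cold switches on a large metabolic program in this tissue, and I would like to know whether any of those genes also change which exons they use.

Start from the CEL files, because those two tables should not be subtracted. IterPLIER gene changes tend to exceed PLIER exon changes, so exons in your cold-induced genes would look skipped and exons in repressed genes would look included.

1. Run `apt-probeset-summarize -a rma` twice, with core probesets (`-s`) for exons and core meta-probesets (`-m`) for genes. The output is already log2.
2. Add `-a dabg` and antigenomic background probes to the exon run. An exon is present in a group if p < 0.05 in at least three of its six mice.
3. Keep uniquely hybridizing exons present in either group, in genes with at least half their exons present in both.
4. Subtract gene signal from exon signal for each mouse, and test cold against warm. The difference in means is the splicing index.
5. Plot that index against gene log2 fold change. The correlation should be near zero, and skipping should not overwhelmingly belong to induced genes.

RMA avoids this bias but does not guarantee individual calls, so confirm your candidates by RT-PCR.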